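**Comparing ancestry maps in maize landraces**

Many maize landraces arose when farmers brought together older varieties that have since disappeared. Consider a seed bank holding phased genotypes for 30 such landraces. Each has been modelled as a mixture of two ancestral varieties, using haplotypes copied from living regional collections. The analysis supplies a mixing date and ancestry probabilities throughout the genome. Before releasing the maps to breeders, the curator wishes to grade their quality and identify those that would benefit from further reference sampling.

Grading should centre on how differently the donor collections relate to the two ancestors. Divergence helps when all else is equal, but real landraces differ in age, mixing proportions and donor quality. Fst between their ancestors may consequently show no trend with expected accuracy. The panel contrast Rst is more informative and is used as follows.

1. Build partial genomes for ancestors a and b by giving each segment to its most probable origin. Exclude fits that give almost nothing to one ancestor, as their Fst has no meaning.

2. Estimate Fst, written F, between the ancestors and from each ancestor to every collection p. Because the number of assigned haplotypes varies along the genome, use the Weir–Cockerham estimator with each site's own counts. Total the numerators and denominators separately, then divide.

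3. Calculate Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). A collection equally distant from both ancestors contributes zero.

4. Obtain expected accuracy from haploid probabilities X at G positions as E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For diploid plants, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

5. Interpret the three values jointly. Poor accuracy with low Rst argues for better references, especially if the ancestors are well diverged. Poor accuracy with high Rst suggests ancient mixing or a very small contribution from one ancestor.

6. Rank landraces fitted with comparable collections, since Rst depends on the panel set and has no accepted threshold. At the bottom of the ranking, see whether both ancestors share a nearest collection, and verify dates by another method even when their intervals are narrow.

Expect Rst to account for only a small share of the variation in expected accuracy, perhaps a tenth. That guidance rests on limited human evidence and needs checking in maize. Expected accuracy also presumes a correct model and tends to flatter fits with poor donors. To gauge this optimism, simulate mixtures of known collections, remove those collections from the donors, and compare expected with true accuracy.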